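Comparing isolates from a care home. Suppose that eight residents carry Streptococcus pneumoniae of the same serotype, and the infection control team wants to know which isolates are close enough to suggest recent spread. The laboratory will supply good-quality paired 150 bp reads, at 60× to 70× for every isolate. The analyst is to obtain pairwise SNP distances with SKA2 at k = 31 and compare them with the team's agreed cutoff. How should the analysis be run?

Most analysts would begin by running `ska build` with its default filters, and for these reads that is the correct choice.

The setting that can cause trouble in such work is the minimum count, which discards split k-mers seen fewer than 5 times in order to remove sequencing errors. At about 20×, many real split k-mers also fall below it. Most true SNPs can then disappear, and isolates look more alike than they are. This is why reads at about 30× or less call for `ska cov` and a trial of a lower count.

Here, however, even the shallowest isolate has 60×. For read length L, mean k-mer coverage is at most depth × (L−k+1)/L, which gives 60 × 120/150 = 48. Quality filtering takes some of that away, but good reads leave ample room above 5. The filter removes errors as intended, and recall with simulated reads at this depth is around 95%. There is no need to tune it.

The procedure has four steps.

1. Prepare a tab-separated file, `residents.tsv`, with one line per isolate giving its name and the paths of its forward and reverse read files.

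2. Run `ska build -f residents.tsv -k 31 -o residents`, leaving the minimum count at its default.

3. Run `ska distance residents.skf` to obtain the SNP distance for each of the 28 pairs.

4. Compare each distance with the agreed cutoff. Report pairs above it as not supporting recent spread, and pass those within it to the infection control team as possible links, to be followed up against room locations and sampling dates.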